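Dear student,

Anyone imaging calcium would assume that a quick wash into saline leaves cells unchanged. But cultured astrocytes carrying the APOE3 gene variant enlarge their responses within minutes, probably because they lose serum lipoproteins. Working fast is no protection. A condition chosen as neutral can itself be a stimulus, which brings me to your design.

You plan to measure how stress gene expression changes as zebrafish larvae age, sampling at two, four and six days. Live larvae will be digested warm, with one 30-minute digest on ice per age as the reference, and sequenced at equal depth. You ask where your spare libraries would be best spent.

Your reference, like that saline, puts responsive cells in strange surroundings. Whatever they do there gets counted as normal. Native expression will read high, and if older larvae react differently, you could mistake that for development, however many warm replicates you add.

Ice slows transcription, yet larval cells still induce heat shock genes there, plus genes peculiar to cold. Agreement with the cold digest therefore cannot certify a transcript. Spend the libraries on replicating both digests at every age, with 10 mM 4-thiouridine in the buffers to mark new RNA for detection after iodoacetamide treatment. Reserve some for unlabeled digests, which give the background, and for intact larvae labeled for 30 minutes and homogenized, which distinguish ordinary turnover from induction.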